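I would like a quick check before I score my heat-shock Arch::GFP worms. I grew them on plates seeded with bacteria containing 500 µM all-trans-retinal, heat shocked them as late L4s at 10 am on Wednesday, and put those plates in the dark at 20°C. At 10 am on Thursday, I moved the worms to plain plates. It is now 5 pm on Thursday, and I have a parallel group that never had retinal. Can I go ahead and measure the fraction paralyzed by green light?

Yes, score them now. Plain plates cause trouble when worms reach them at or soon after induction, because free retinal appears to run low in about 6 hours and Arch takes about 12 to become fully effective. Your worms stayed on retinal for 24 hours after heat shock, so their Arch had time to accumulate and load. It should keep working for at least a day after transfer, and no refeeding is needed. Run your normal 550 nm intensity series and compare the fraction paralyzed with the group that never had retinal.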